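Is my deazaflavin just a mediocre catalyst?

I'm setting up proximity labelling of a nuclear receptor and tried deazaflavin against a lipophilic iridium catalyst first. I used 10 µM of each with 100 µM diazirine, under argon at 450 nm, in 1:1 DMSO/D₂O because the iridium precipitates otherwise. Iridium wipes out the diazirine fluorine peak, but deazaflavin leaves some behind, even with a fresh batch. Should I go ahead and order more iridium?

**Best answer:** Retest in buffer before ordering. Irradiated deazaflavin oxidises DMSO to dimethyl sulfone and destroys itself faster in the process, so your solvent favours iridium.

Keep your concentrations, argon and lamp, but use phosphate-buffered saline with only the 2% DMSO from your stock additions. Take points at 1, 2, 5 and 15 minutes, normalise the diazirine peak to an internal standard, and compare it with a dark control. For a direct contest, run a water-soluble iridium complex alongside. Your labelling will happen in water, so give that result priority.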